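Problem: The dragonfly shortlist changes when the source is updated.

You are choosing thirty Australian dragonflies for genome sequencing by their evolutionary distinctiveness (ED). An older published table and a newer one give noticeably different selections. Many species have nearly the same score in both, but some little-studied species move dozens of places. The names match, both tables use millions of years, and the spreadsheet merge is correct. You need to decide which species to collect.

Likely cause: The species that moved may have been missing from one phylogeny and given imputed scores. It is tempting to blame sparse sampling for inflating the whole older table. Leaving out relatives does raise ED, but the overall effect can be slight, and a blanket correction would spoil good values. Trusting the newer table outright is also unsafe, as it may contain imputed scores too.

Diagnosis: In both tables, tag every value as tree-derived or imputed, and find the rule used. Averages of a genus or family typically add about two fifths. Dividing up relatives' existing ED typically loses between a third and a half. Hybrids may show little average bias and still misplace particular species. Count the tagged dragonflies in or close to the thirty, then search the lower ranks for underrated ones.

Fix: Start from the most fully sampled dated phylogeny of dragonflies worldwide. Lock its molecular topology, assign absent species to their genera or families, and sample complete trees, for instance through PASTIS and MrBayes under a pure-birth prior. Score each tree with picante::evol.distinct, setting type = "fair.proportion". Order species by median ED, and apply the Australian filter last. Keep the fraction of trees in which each species is selected.

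Confirmation: Reports of these biases conflict, and they may not carry over to insects. Put each table's scores on the y axis against your recalculated scores, with a colour for each method. Calculate median log(old/new) per method, where a positive value means overestimation, and repeat within families. Tree-derived scores should follow the diagonal. If they have also shifted, investigate the dates and species sampling.

Workaround: If you cannot generate trees, build the ranking from tree-derived values, and let only independent evidence admit or exclude the others. With a cutoff of 25 million years, for example, a species separated from its nearest living relative for 35 million qualifies whatever its imputed score. Where no evidence settles the matter, list the species as unresolved.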